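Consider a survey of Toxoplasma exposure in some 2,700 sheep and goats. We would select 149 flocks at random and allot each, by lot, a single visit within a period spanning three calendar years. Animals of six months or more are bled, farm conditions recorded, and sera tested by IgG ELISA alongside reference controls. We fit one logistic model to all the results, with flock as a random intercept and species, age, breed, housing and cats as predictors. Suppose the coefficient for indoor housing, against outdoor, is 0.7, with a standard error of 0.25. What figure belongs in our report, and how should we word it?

Our samples span three calendar years, and year is absent from the model. Exposure could vary with the weather, but to confound the housing comparison, indoor flocks would have to be visited disproportionately in the higher or lower years. We allotted dates by lot, so any imbalance is due to chance and should be small across 149 flocks. IgG also persists for years, which smooths annual fluctuations, and any remaining year effect adds to the variation between flocks that our random intercept already allows for. We can therefore use the pooled estimate.

The odds ratio is exp(0.7), or 2.0. The 95% limits on the log scale are 0.7 ± 1.96 × 0.25, or 0.21 to 1.19, which we also exponentiate. We write: “Indoor housing was associated with about twice the odds of Toxoplasma seropositivity compared with outdoor housing (adjusted odds ratio 2.0, 95% confidence interval 1.2 to 3.3), in a model accounting for species, age, breed, cats and clustering within flocks.”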